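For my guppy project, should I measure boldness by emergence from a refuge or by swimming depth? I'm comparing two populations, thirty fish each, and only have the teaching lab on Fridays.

Use emergence from a refuge. It is an established boldness measure in guppies, whereas depth is harder to interpret because frightened guppies may either sink or go to the surface.

Put an opaque, lidded box with a sliding door in a tank holding about 10 cm of water at home temperature. Give each fish three minutes inside, raise the door by a string from behind a screen, and time until its whole body is out. Stop at ten minutes. Two screened tanks filmed with phones should get you through thirty fish in about five hours.

Test fifteen from each population per Friday, in mixed order, so that day does not masquerade as a population difference. Change the water between fish, keep feeding consistent, and record sex and length. Two Fridays covers everyone, and two more gives you repeatability if you can house fish identifiably.

Pilot with a few spare fish first. If most shoot straight out, darken the refuge, and if few leave, dim the arena and add gravel. Should that fail, time spent frozen in a shallow open field is a good substitute. Keep fish that never emerge as censored values in a survival analysis, since they may be your shyest.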